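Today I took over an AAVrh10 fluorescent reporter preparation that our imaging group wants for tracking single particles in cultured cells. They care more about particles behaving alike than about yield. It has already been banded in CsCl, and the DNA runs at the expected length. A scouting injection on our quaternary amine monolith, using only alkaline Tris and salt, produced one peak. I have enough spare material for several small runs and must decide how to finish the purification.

I should screen magnesium concentrations before committing the batch. In AAV8 and AAV9, some full capsids carry the negatively charged VP1-unique region on the outside. Their genome and density are normal, so our existing checks would miss them. For AAV8, they mostly merge with the main peak without magnesium and separate at 10 mM. Shaving the tail off my peak could therefore leave most of them behind. I do not know whether rh10 behaves likewise, which is why I need the screen.

My starting buffer will contain 20 mM Tris-HCl at pH 9.0, 1% sucrose, 0.001% poloxamer 188, and either 2, 5, or 10 mM MgCl₂. Each version gets a matching elution buffer with 1 M NaCl added. I will dilute the sample in starting buffer made without magnesium to keep conductivity down, but equilibrate and wash with magnesium present. Then I will ramp linearly to around 250 mM NaCl and strip the column.

I am looking for any remaining empties, then the principal full peak, then a later one. Whichever concentration best separates the last two goes forward to the full batch. I will omit the late material according to where it elutes, since a mixture of empty and full shells makes A260/A280 a poor guide. Fractions get neutralized straight away, as days at high pH would delay the elution of ordinary capsids as well.

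For confirmation, each fraction should reappear at its own conductivity on reinjection. I will also test undenatured particles with an antibody against the VP1-unique region, alongside a positive control held at 60°C for 15 minutes. I will not label late material as deamidated from retention alone, because exposure is the main known distinction and the extra deamidation is slight.

Finally, I will compare transduction over a series of matched genome doses. Reduced potency is tentative even for AAV8, so I will promise the imaging group no increase in activity.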